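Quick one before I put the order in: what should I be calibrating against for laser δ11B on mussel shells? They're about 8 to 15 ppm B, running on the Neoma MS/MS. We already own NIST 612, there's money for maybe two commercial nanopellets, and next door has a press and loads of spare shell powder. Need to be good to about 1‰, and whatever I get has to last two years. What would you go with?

I'd calibrate against your NIST 612, buy two carbonate nanopellets to check accuracy, and press a mussel pellet for everyday monitoring. The MS/MS prefilter, properly set, removes the scattered calcium and argon background that biases low-boron carbonates on older instruments, so glass bracketing is a reasonable route to 1‰.

For the pellets, choose one close to your samples in boron content and a second with a different δ11B. The giant clam JCt-1 (roughly 20 ppm and 16‰) and coral JCp-1 (roughly 50 ppm and 24‰) would suit, but supply is restricted, so ask what's available. The foraminiferal ooze NFHS-2-NP is a good alternative. Before paying, confirm that there's a solution δ11B value for the nanopowder itself, since milling can add boron and many pellets are characterised only for concentrations.

For your own pellet, oxidise the organics out of several grams of shell powder, rinse, mill as finely as possible and homogenise. Press five or so without binder, and get solution values on three splits of the finished powder. If that analysis has to come out of the same budget, buy just the low-boron pellet and spend the rest on it. Ask whether next door's mill or die has seen boric acid or borate flux, as both are common in XRF preparation and would swamp your boron.

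Choose the spot size for your lowest-boron shell and use the same diameter and settings on everything, even though pellets ablate faster than glass. With a nanosecond laser on this instrument, carbonate can read heavy when its spot is wider than the glass's. How much depends on the material and setup, so if you need more signal, enlarge both and recheck the pellets.

In the first session, run all the carbonates against 612. If they're within about 0.5‰ of their solution values, carry on. If they share an offset that tuning won't remove, normalise to the low-boron pellet and keep the others as independent checks.

The bought pellets should last two years at a few spots per session, with your own taking the daily wear. Store them in a desiccator and ablate in a tidy grid.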